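A probe counts only the sites it can reach, so covering a target makes it look rare. Antibody staining of huntingtin seems to illustrate this. One antibody draws clumps of the protein as hollow rings, yet another stains them throughout. The first antibody's site is probably less available in the core, for unknown molecular reasons. Darkness needn't mean emptiness.

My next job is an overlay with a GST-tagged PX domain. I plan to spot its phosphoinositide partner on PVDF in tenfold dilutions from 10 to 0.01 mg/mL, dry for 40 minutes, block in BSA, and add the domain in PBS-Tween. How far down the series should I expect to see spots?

My lipid could resemble that dark core, present but out of reach, with BSA probably lying over the head groups. I can't predict a cutoff, but pre-blocking can weaken or erase spots, so the series may end early and make the domain look a poor binder.

The huntingtin answer is a second antibody, but this domain is the very thing I'm testing. I'll change the order instead, letting it compete for lipid while the membrane is being blocked. I'll put 2 µg/mL domain in fresh 3% BSA in PBS with 0.1% Tween 20, drop the dried membrane straight in, and rock for 1.5 hours at room temperature.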